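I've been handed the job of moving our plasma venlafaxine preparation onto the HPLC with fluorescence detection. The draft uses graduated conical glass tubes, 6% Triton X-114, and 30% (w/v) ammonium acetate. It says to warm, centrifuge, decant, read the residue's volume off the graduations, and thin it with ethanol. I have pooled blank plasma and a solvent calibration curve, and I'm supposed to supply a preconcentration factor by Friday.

What will that graduation actually tell me? It gives the volume of everything below the meniscus. With this much salt, the surfactant may form a middle band with aqueous liquid on both sides, so decanting would leave the band sitting on salt solution. Changing the detector does nothing about that.

I can't be sure of the layer order in our mixture, so I'll spin a pilot with real plasma and find the viscous phase. If it is in the middle, I'll pour off the top, lower a microsyringe into the tip of the cone, and ease out the bottom liquid. Then I'll spin again to check for leftovers, read the surfactant volume Vs, and add ethanol last.

My theoretical factor will be Vplasma/Vs, labelled as based on plasma volume, with the ethanol dilution accounted for afterwards. Following the draft would understate it by a factor of 1 + Vlower/Vs. A bottom layer as large as the band would halve my answer, so I'll record how much I withdraw.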